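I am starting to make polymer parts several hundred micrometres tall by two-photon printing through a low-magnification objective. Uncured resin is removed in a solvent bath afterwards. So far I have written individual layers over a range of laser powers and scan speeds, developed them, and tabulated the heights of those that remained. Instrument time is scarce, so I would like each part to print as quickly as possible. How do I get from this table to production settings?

Use the table to choose exposures, but determine the layer spacing from developed multilayer blocks.

It is natural to pick a spacing s just below the single-layer height h and expect N layers to stand (N − 1)s + h tall. That can overestimate the usable spacing about fivefold. Despite overlapping geometrically, the stack may come out of the solvent short or deformed, or vanish altogether. Probably only the core of each elongated voxel crosslinks strongly, although this explanation is inferred rather than measured.

1. Select powers and speeds at which single layers survive development. Being visible after writing is not enough.
2. Design blocks of realistic height, such as 100 × 100 × 300 µm, with your production line spacing and substrate treatment.
3. Vary layer spacing against power at several speeds. Extend the sweep below a tenth of the spacing your table suggests. For an estimate of 150 µm, try 10–100 µm in 10 µm steps.
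4. Develop the blocks exactly as you will the parts, and image them from the side, for example by two-photon fluorescence.
5. Record survival and shape, then plot measured height divided by design height against spacing.
6. Where blocks are short, distorted or absent, reduce the spacing first. Do not expect more power or slower scanning to rescue them, since added exposure can increase height without restoring integrity. Where blocks are intact but too tall, suspect overcuring.
7. Take the widest spacing that reliably gives intact blocks near design height. Then save instrument time by raising the scan speed, confirming that blocks still survive.
8. Print a real part and compare images taken before and after development.

The fivefold figure rests on one resin and one objective, so it only tells you where to search. Repeat the calibration whenever the resin, developer or optics change, especially for a high-aperture objective with much shorter voxels.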